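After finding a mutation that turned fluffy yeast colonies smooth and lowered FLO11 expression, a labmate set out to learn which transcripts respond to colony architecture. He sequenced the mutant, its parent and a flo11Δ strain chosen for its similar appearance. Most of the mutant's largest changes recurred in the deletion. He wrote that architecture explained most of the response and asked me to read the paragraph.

I told him the overlap shows only that deleting FLO11 reproduces those changes. That deletion affects many genes, including regulators upstream of FLO11, and his mutant also lacks normal Flo11 levels. Architecture alone may contribute very little. He should add two independent isolates of a smooth mutant that largely preserves FLO11 expression. A good candidate is cis3Δ, though the evidence is narrow and he must confirm both properties. Comparing each strain with the parent, he should estimate architecture's contribution from the least perturbed smooth mutant and consider only changes similarly sized in all smooth strains.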